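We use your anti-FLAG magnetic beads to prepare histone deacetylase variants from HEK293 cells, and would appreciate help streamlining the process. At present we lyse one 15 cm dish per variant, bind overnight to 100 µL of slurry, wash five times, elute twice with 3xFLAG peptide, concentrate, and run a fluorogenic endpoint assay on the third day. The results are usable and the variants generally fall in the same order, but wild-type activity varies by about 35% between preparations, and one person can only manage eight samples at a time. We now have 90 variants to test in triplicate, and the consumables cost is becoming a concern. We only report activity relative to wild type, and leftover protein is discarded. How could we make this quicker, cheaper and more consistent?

I'd assay directly on the beads in 96-well plates, skipping elution and concentration, since you don't need free protein.

Transfect one well of a six-well plate per replicate, lyse in 200 µL, and bind cleared lysate to 5 to 10 µL of slurry for two hours at 4 °C. Wash three times on a plate magnet, shake with substrate, then transfer the supernatant to developer. Keep conversion in the linear range.

Afterwards, strip the beads with SDS buffer and normalise activity to a quantitative FLAG western, since uneven recovery probably explains much of your scatter. Include triplicate wild type, empty vector and a catalytically dead variant on every plate, the last to reveal co-purifying deacetylases.

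Check first that eight familiar variants keep their ranking. If signals are weak, use more cells.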